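Just before they divide, kidney cells lacking Rac1 have too much activity of RhoA, a regulator of contraction. Yet I read that an extract of an ordinary culture can look normal, because most of its cells are at other stages. The excess shows once the cells are synchronized.

My other reading was on drug nanocrystals. A stored suspension can grow large needles, probably fed by dissolving fine particles, while its average size by light scattering hardly moves. The reading describes the abundant small particles, and the rare needles may not even be sampled. In both cases, a figure for the whole population mostly describes its uneventful majority.

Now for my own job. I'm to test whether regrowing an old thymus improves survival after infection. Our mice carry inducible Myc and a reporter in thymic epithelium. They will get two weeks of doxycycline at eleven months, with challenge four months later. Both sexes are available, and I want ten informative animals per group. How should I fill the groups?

A survival curve is also a population figure. Mice that regrow would be my about-to-divide cells, or my needles, and any that don't would drag the curve toward the controls. I could end up dismissing a real benefit.

The reading can't tell me how many respond. That is a fact about this model, and on limited evidence it's about a third, for unknown reasons. The others express the reporter just as well, so it can't choose for me. Nor can I force mice into step like cultured cells. I must inspect each one, and early, since infection shrinks the thymus within days.

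I'll induce at least 30, preferably 38 for about 90% assurance of ten responders, plus spares for deaths. Using separate unchallenged mice, I'll regress thymic cell count on ultrasound volume and fix a cutoff, starting from 1.5 times aged-control cellularity. Shortly before challenge I'll scan everyone and lock four groups for separate analysis: enlarged, unenlarged, doxycycline-treated littermates and young controls. I'll also report the response fraction and the pooled result.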